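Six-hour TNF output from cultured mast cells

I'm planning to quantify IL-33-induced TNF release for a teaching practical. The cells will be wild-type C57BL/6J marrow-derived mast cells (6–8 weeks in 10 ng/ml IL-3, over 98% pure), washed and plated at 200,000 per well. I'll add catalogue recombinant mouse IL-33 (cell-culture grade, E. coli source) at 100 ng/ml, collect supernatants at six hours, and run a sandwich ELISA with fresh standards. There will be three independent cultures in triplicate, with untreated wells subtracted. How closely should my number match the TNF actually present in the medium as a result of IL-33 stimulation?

Let's separate two things: whether IL-33 is what causes the TNF, and whether the ELISA counts it properly.

Our IL-33 comes from E. coli, and these mast cells can respond to endotoxin through TLR4. Subtracting untreated wells wouldn't remove that contribution, because the contaminant arrives with the cytokine. So we put numbers on it. Cell-culture-grade protein is typically specified below 0.1 to 1 endotoxin unit per microgram. At 100 ng/ml, that gives us at most 0.1 unit per ml, or roughly 10 pg/ml of LPS. Marrow-derived mast cells generally need nanograms per ml or more for appreciable TNF release, whereas our IL-33 dose is a strong stimulus. The lot would have to miss its specification by roughly a hundredfold or more to compete.

Next we might wonder about mast cell proteases, since chymase can degrade TNF. However, IL-33 alone drives cytokine synthesis with little degranulation, so most of the protease stays inside the cells, and any serum in the medium supplies inhibitors. We are also asking how much TNF is present at six hours. Anything degraded or taken up before then is absent from both the true amount and our measurement. Only loss after collection would separate the two, and that should be small in supernatants that are spun clear and promptly chilled or frozen.

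We should therefore expect our number to match the IL-33-induced TNF in the medium closely, within ordinary ELISA error of roughly 10 to 20%. With standards diluted in matching medium and samples within the curve, we can run the practical as planned and report the result as net TNF accumulated at six hours.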